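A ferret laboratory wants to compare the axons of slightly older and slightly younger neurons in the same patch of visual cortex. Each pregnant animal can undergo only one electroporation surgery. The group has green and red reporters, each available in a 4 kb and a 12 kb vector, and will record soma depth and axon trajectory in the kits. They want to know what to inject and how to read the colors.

The usual reasoning assigns the large plasmid to older neurons because fewer copies dilute out sooner, but this ignores where DNA enters. Tissue appears to sieve DNA like a gel. Small, supercoiled molecules therefore reach older cells farther from the ventricle, while large ones mainly enter surface progenitors, whose later-born offspring settle more superficially. So inject supercoiled 4 kb green and 12 kb red at equal molarity. Expect green-only cells to be older and deeper on average than double-labeled cells. Support comes from limited mouse work, so first compare depths within each pilot ferret brain.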